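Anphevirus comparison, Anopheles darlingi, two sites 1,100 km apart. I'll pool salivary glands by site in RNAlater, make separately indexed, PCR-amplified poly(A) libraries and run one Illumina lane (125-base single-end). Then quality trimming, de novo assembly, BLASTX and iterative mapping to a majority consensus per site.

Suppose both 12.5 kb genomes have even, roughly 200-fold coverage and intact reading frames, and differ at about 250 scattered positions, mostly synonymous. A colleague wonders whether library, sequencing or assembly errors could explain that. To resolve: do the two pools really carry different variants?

I'll start with scale: 250 differences in 12.5 kb is 2% divergence, and 200-fold coverage means about 20,000 reads per genome. At a rough sequencing error rate of 0.1 to 1%, I expect at most about two wrong reads at a typical position, whereas changing the consensus takes about 100 agreeing on the same wrong base.

Could reverse transcription or PCR errors take over? At roughly one per 10,000 bases, even a library descended from one template per region would give only a handful of false differences. Even coverage argues against such a bottleneck anyway. Index misassignment, typically around a percent or less, cannot overturn a majority at similar depths and would make the pools more alike.

Assembly errors tend to cause clustered mismatches, frameshifts or coverage breaks, and 2% divergence is only two or three mismatches per read, which mapping handles easily. Random errors would also change the amino acid roughly three quarters of the time, whereas these differences are mostly synonymous, as expected under purifying selection.

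So yes, I would conclude that the pools carry different dominant variants. Each consensus may conceal minority variants, but technical error cannot plausibly explain the difference between them.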